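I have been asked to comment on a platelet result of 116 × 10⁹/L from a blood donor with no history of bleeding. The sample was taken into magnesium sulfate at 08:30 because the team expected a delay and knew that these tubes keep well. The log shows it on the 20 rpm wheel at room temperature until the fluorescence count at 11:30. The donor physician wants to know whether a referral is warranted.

The entry that matters is the wheel. Magnesium sulfate keeps well when upright and still, but three hours of gentle turning clumps away roughly a third of the count. That is similar to citrate, where rotation doubles the loss to about 30%. EDTA would hardly have moved. Fluorescence cannot recover clumped platelets, so I cannot take 116 at face value.

The 1.1 dilution factor belongs to citrate, so I skip it. I need measured count / (1 − fractional loss), which is 116 / (1 − 1/3), or about 175. The donor is probably normal.

I will report 116, describe the handling, and give 175 as a rough estimate only. The allowance has a narrow evidence base, and individual losses differ considerably. Before any referral, I want a new sample counted promptly, in EDTA unless this donor clumps in it.

I will also ask the team to rack these tubes, inverting them only at collection and before counting. Comparing racked and rotated pairs against their baselines would show our own loss.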